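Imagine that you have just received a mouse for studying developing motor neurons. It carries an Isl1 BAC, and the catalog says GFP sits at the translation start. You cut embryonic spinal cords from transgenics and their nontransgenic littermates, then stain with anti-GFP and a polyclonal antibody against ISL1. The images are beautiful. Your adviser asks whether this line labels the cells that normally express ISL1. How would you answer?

Most of you would count double-positive cells and celebrate a number near 100%. But suppose the construct kept a little ISL1 coding sequence in frame with GFP. A couple of dozen amino acids can be enough for antibody binding. Now green cells stain because they contain reporter, even where it has no business being expressed. Nobody knows how common this is, so check your own line.

First, look at single confocal planes from both genotypes. ISL1 belongs in the nucleus. Does the stain fill the cytoplasm and trace GFP only in transgenics? Be suspicious. Turn up the gain, too. Bright fusion staining can make you overlook dim native cells and overestimate how many the reporter captures.

Second, amplify genomic DNA with one primer in the 5′ untranslated region and another in GFP. Sequence it, translate it, and compare any native residues with the immunogen.

Third, if there is a fusion, express it in cells lacking ISL1 and stain them. Include plain GFP, and a sample without anti-GFP, to check for bleed-through and secondary cross-reactivity. Staining that follows only the fusion shows recognition.

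Fourth, given recognition, abandon the overlap as evidence. Pick an independent motor neuron marker, such as HB9. Pair it with ISL1 in nontransgenics and with GFP in transgenics of the same age.

Fifth, let X mean ISL1 or GFP. Composition is the number of cells positive for both X and HB9, divided by all X-positive cells. Coverage is that same number divided by all HB9-positive cells. Compare both between groups, including an age when the native pattern shifts. A faithful reporter shifts with it.

That supports agreement between populations. For individual cells, you need an antibody or RNA probe against something the reporter lacks. And if your reporter carries none of the epitopes and staining matches the littermates? Then your original count was fine.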